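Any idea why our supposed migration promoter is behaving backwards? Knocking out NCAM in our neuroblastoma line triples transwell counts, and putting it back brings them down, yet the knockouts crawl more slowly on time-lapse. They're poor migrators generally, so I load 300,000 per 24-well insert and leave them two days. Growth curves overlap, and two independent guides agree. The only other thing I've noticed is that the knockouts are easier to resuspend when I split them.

My best bet is that your transwell is measuring how easily the cells separate from each other. NCAM mediates cell-cell adhesion, and the easier resuspension suggests that your knockouts are less cohesive. At 300,000 per insert, you have roughly 900,000 cells per square centimeter, enough to pile up and aggregate over two days. NCAM-positive cells would be held in clumps while the knockouts reach the pores singly, so more could cross despite crawling more slowly. The guides and rescue show that the effect is NCAM-dependent, and the growth curves argue against proliferation.

The quickest test is a density series, fixed early. Run parental, knockout and rescued cells at 20,000, 75,000 and 300,000 per insert, starting from strained single-cell suspensions, and compare the fraction of input that crosses at matched times. Pilot 4, 8 and 16 hours, keeping your 48 hours for reference, and choose the earliest countable time at which the sparse cells remain mostly single. If I'm right, the knockout advantage should shrink or reverse at low density. To keep the counts usable, coat the underside with 10 µg/mL fibronectin or laminin, use a serum gradient, count nuclei across the whole membrane, and add inserts before adding cells or time. Photograph the top before swabbing, since clumps in the parental and rescue inserts would be a strong clue.

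Alongside that, shake equal numbers of single cells at about 80 rpm in low-attachment wells and compare aggregation at 15 minutes and an hour. If you're tracking isolated cells on time-lapse, also film cells leaving a dense patch or spheroid on the same coating. The knockouts may escape more often while traveling more slowly.

If the threefold advantage persists with sparse, visibly single cells, consider whether the knockouts fit through pores more easily or release from the surface more readily. Compare cell diameters, try a larger pore size, and run a short matrix adhesion assay.

NCAM may well promote crawling while restraining dispersal, so I'd report speed and transwell passage as separate phenotypes. If density changes the result, report each density separately and treat the sparse one as the better estimate of individual motility.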